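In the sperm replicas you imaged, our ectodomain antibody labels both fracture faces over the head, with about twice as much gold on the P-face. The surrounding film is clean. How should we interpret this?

The P-face gold needs checking, since an ectodomain normally labels the E-face. My best bet is incomplete digestion. Disulfide-rich head material resists SDS and can trap antibody or retain antigen beneath the replica while the surrounding film stays clean.

Check whether the gold coincides with dark residue, then digest a fresh replica in 2.5% SDS at 80°C overnight with 10 to 20 mM fresh DTT. If P-face gold disappears while E-face gold persists, residue was responsible.

Run a no-primary control alongside to detect conjugate sticking. If only the primary gives P-face gold on clean replicas, test for cross-reactivity with knockout sperm and an antibody to another epitope. Occasionally, specific labeling in fixed material falls on the face opposite to that predicted from the immunogen, so accept it if it disappears in the knockout and its distribution matches the second antibody's. Meanwhile, count both faces separately, and don't interpret the 2:1 ratio as protein partitioning.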